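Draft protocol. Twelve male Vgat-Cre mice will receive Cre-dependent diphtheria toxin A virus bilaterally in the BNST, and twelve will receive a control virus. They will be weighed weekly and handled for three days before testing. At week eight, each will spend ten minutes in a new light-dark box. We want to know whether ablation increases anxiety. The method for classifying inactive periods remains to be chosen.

Comments. The design leaves a circuit without inhibitory input for weeks before asking why the animal is inactive. Such circuits can turn epileptic, and both a seizure and the suppression after it can resemble fear.

Here the posterior basolateral amygdala loses feedback inhibition. A mouse lying postictal in the dark compartment would be credited with avoiding the light, inflating apparent anxiety.

This ablation can cause epilepsy within one to two months, probably through that loss, and novel environments appear to provoke seizures. Normal weights won't exclude them. Classification therefore needs video-EEG during the test itself.

1. Fit both groups with frontal and parietal skull screws and a cerebellar reference, and sample at 1 kHz.
2. Record synchronized video and EEG for several home-cage days, the transfer and the test, using infrared video in the dark compartment.
3. Set detection thresholds from baseline and control traces. Check inactive bouts for spikes and for high-amplitude discharges followed by flattening.
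4. Report seizure incidence, and analyze behavior with and without ictal and postictal periods, ending each exclusion at EEG recovery.
5. State that any remaining difference could still reflect chronic epilepsy.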